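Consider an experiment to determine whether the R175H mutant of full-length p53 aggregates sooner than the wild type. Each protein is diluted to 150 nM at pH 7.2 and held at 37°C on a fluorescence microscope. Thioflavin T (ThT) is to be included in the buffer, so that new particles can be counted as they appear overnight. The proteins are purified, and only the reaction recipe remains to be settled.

The natural first choice is 20 µM ThT, as in plate assays. However, dye present during assembly can suppress dilute p53 aggregation at just 10 µM, possibly by binding the assembling species, so the counts would come out too low. Start both proteins at 1 µM ThT, which reveals single aggregates without appreciable disturbance. A molar excess is unnecessary. Because no safe ceiling is established, also grow reactions with less dye and with none, then equalize the dye before counting. Adopt the lowest concentration that shows particles live and matches the dye-free result.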